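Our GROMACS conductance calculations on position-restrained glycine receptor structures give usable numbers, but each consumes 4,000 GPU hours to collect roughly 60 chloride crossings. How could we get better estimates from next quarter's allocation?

I'd make each crossing cheaper, since 60 gives about 13% counting error and halving that takes four times as many.

- Use hydrogen mass repartitioning with 4 fs steps for nearly double the throughput, and benchmark one replica per GPU with GPU-resident updates.
- Raise the voltage or salt, perhaps to 300 mV or 300 mM. Check linearity before scaling back, because conductance saturates with chloride.
- For comparing pores, simulate just the transmembrane domain. Keep a full-length reference, since the extracellular vestibule affects conductance.

Pilot these on one structure with a tenth of the allocation, then run four or five replicas each, aiming for 200 crossings per structure (about 7%).

Restraint bias may exceed your counting error: deposited coordinates can hold the lateral chloride entrances between extracellular subunits too narrow. Compare both polarities in the pilot. If they show rectification that recordings lack, try relaxing for about 1 µs without restraints or voltage, then restrain to two late, still-open snapshots.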